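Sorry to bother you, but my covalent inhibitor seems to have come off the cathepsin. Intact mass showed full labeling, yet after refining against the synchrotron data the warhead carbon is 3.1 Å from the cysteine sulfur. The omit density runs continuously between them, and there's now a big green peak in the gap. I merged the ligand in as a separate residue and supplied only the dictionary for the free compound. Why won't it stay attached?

Your inhibitor is almost certainly still attached, and the refinement program just doesn't know about the bond. With only the free compound's dictionary, it treats the carbon and sulfur as nonbonded atoms and pushes them apart, which gives you 3.1 Å and a green peak where the bond belongs. The intact mass and continuous omit density both support that.

1. Describe the reacted form, because the warhead's geometry changes too. A Michael acceptor's double bond becomes single, a nitrile becomes a planar thioimidate, an aldehyde becomes a tetrahedral hemithioacetal, an epoxide opens, and a halomethyl ketone loses its halide. Your mass shift will tell you whether anything left.
2. Define the bond from the cysteine SG to the warhead carbon. For Refmac, use AceDRG's link mode through Coot or CCP4, specifying the bond order changes and deleted atoms. Supply the resulting CIF and check that the model has a matching LINK record (struct_conn in mmCIF). For Phenix, make the reacted ligand's dictionary in eLBOW and add the bond and its angles as geometry restraint edits. Use about 1.81 Å for a tetrahedral carbon or 1.75 Å for a planar one, with a sigma of 0.02 Å.
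3. Remove any hydrogen on SG, move the ligand and side chain back into the omit density, and refine again. If the reaction creates a stereocenter, check that its restrained hand matches the density.
4. Confirm in the log that the link was applied. The distance should settle near its target and the green peak should disappear.

If the atoms separate again, look for a mismatch in atom name, chain, residue number or alternate conformation label. If the bond holds but negative density appears on it, refine the ligand's occupancy with a second, unlinked cysteine conformer, and compare maps from early and late frames for radiation damage.

Keep the link files with the model, since you'll need them in every later round.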